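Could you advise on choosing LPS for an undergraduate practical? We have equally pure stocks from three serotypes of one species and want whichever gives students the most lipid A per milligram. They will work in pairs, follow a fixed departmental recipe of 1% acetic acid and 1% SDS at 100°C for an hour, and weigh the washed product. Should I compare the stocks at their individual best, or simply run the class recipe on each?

Contaminants would ordinarily cloud a comparison by weight, but your stocks are equally pure. There is also the issue of judging different materials under one condition, which undersells those it suits badly. Some LPS resists that hydrolysis, so a low yield needn't mean a low lipid A content. That could well happen with one of yours.

It cannot spoil your choice, however, because the students must use that same recipe. A stock that cleaves poorly for you will cleave poorly for them, whatever it could yield under other conditions.

Take your second option. Run equal masses through the class recipe, extract the freed lipid A into chloroform so that uncleaved LPS and sugars don't add to its weight, then wash, dry and weigh it, and choose the stock that gives the most.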